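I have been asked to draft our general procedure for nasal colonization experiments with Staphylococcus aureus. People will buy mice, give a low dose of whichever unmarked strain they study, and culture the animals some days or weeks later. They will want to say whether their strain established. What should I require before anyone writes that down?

Growth alone won't do, and neither will matching multilocus sequence types. Female BALB/c mice given low-dose JE2 can yield a different strain of the same type with no detectable inoculum, probably because a resident excludes it. I can't assume other combinations are exempt.

I'll require nasal and fecal screening of each shipment, plus separately housed sham controls. Users will compare spa types from those cultures, verified stock, their inoculum and 14 random final colonies per mouse. Shared types or unknown baselines will require genomes or a unique marker. They may write "established" only for matching isolates whose strain is absent from screens and controls.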